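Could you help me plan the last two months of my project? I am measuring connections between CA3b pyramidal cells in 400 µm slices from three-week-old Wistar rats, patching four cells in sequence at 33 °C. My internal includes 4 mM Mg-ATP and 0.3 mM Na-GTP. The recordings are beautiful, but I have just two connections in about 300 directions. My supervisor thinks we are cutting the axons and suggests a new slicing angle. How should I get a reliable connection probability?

The usual move is to reslice and collect more pairs, but that keeps a possible cause in your pipettes. ATP and GTP spilled on approach may silence connections, making roughly 4–5% look like 1% or less even in beautiful recordings. This is not firmly established, so test it first. Alternate your current internal with an ATP/GTP-free version in separate, matched slices, aiming for 500 directions each and watching for rundown. Compare connections per tested direction, allowing for clustering by rat. A clear rise without nucleotides points to masking, which cut axons cannot explain.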